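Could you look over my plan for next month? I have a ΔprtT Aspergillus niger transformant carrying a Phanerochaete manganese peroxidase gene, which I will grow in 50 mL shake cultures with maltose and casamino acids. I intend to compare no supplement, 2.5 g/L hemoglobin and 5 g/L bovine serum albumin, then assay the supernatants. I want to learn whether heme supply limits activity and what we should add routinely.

Albumin is your only heme-free protein, and it is a weak one for this job. It gives roughly half the activity that hemoglobin does, even at higher doses, and you could easily credit the gap to heme. Yet in a ΔprtT strain under your conditions, 5 g/L soy protein or 7.5 g/L skim milk equals or exceeds hemoglobin without supplying heme.

Because labs get differing results, test this in your transformant. Set up five media in triplicate: unsupplemented, 2.5 g/L hemoglobin, 5 g/L soy, 500 mg/L fresh unautoclaved hemin, and soy with hemin. Autoclave the soy as a 50 g/L stock at 121 °C for 15 minutes. Pass the hemoglobin through a 0.2 μm filter, since autoclaving it costs over half the activity.

Assay on days two and four. Both heme sources can imitate peroxidase, so subtract readings from the untransformed host in each medium. This will choose your supplement, though it will not settle whether heme is limiting. If soy's gain reaches hemoglobin's, adopt soy, with hemin only if it adds more. Otherwise, adopt the best performer.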